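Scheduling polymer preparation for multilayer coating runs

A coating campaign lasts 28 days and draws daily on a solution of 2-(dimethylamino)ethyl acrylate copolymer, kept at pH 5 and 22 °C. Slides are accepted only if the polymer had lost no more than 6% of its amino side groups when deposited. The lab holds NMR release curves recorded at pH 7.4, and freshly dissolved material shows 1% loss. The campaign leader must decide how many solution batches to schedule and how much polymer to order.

1. Set aside any rate scaled from pH 7.4 by hydroxide concentration. It promises 250-fold protection and a single batch, whereas real protection is nearer sixfold early and twentyfold late.
2. Calculate B = −ln(0.94) + ln(0.99) = 0.052, because existing loss uses part of the allowance.
3. Plan provisionally with B/k1, taking k1 as 0.016 per day. This conservative estimate allows three days per batch, so order enough for ten batches.
4. Before reducing that number, record the released fraction x at pH 5 immediately, several times on day one, and daily for at least a week. Early sampling captures the fast phase that long averages hide.
5. Check pH at each reading, because the polymer itself buffers.
6. Fit −ln(1 − x) against time to obtain the early slope k1, later slope k2 and breakpoint t1. Use upper confidence bounds on the slopes to allow for uncertainty.
7. Replace solution after B/k1 days if B ≤ k1·t1, or otherwise after t1 + (B − k1·t1)/k2. Confirm this on another batch, then divide 28 by the interval and round up.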